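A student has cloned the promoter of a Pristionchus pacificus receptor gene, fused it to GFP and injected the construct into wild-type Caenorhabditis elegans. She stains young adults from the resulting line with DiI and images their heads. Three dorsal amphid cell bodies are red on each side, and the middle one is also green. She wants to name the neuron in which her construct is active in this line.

Call the cell ADL, using the standard *C. elegans* chart. This follows from how the image forms.

1. The animal's anatomy sets the order of its cell bodies.
2. Only some neurons admit DiI, so the visible row is that order with the unstained cells left out.
3. A place in the row therefore gives a name, provided the specimen and chart share both the arrangement and the set of filling neurons.
4. That condition can fail without changing the count. In *P. pacificus*, putative ADF fills at the front and ASI is missing from the back, leaving ADF, ASK, ADL. Naming cells there requires a separate anchor, such as ADL's distinctive axon path.
5. Here, only the promoter comes from *P. pacificus*. The neurons taking up dye belong to adult *C. elegans*, so the condition holds.

The row thus reads ASK, ADL, ASI from anterior to posterior. She should confirm the overlap in individual optical sections, as usual, and record expression in *C. elegans* ADL. Where the promoter acts in its native species is a separate question.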